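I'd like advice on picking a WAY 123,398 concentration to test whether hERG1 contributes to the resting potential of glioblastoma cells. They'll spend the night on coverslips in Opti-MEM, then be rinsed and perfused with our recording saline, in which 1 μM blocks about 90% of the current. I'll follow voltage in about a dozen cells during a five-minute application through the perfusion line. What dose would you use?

With any borrowed dose, I check whether the drug will meet different surroundings from those in which it was calibrated, since that can cost it activity. This one loses much of its effect within minutes in warm, serum-free Opti-MEM, so treating cells there calls for measuring block with incubated medium.

But that loss requires the drug to be in the medium. Your Opti-MEM is rinsed away before the blocker arrives, and the brief application takes place in the very saline used for calibration.

Use 1 μM, freshly diluted in that saline. Record a stable baseline, perfuse the drug until the voltage settles, and compare the shift with that produced by vehicle.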